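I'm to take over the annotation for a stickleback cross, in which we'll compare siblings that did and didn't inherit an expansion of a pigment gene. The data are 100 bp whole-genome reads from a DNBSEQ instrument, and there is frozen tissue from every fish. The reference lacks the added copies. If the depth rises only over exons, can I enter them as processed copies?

Not from that alone. Duplicates that keep their introns can also look exon-only in short reads, and a sibling comparison doesn't rule that out. I need long reads from the same fish, with and without the expansion. I'll measure intron depth after NGM-LR alignment, then run splice-aware GMAP separately, since standard alignment can overlook true retrocopies. Extra depth across introns and exons means intron-containing copies. Excess restricted to directly joined exons means retrocopies, and intron excess plus joins means both. For now, my entry will say "exons amplified."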